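**Background**

A microscopist who sees kidney tubules glowing with calcium dye would assume that their neighbours are loaded too. But dye injected under a living mouse's kidney capsule barely labels the collecting ducts, probably because it never gets there. Their flat traces make them seem unresponsive.

Likewise, a greasy insecticide can dissolve perfectly and still seem harmless when dropped on psyllids, which are small citrus pests. A trace of surfactant exposes its potency, probably by helping it spread over and cross their waxy coats.

In each case, a likely failure of delivery passes for a property of the target.

**Exercise**

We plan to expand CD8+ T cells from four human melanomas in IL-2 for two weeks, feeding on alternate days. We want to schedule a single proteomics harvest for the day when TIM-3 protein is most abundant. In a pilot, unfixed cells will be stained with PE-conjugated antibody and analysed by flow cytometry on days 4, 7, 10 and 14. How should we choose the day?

**Solution**

Like the dye and the insecticide, the antibody is applied from outside. Its obstacle is the plasma membrane, which excludes it from unfixed cells. The brightest day will therefore be the peak of surface display, whereas proteomics will sample the whole cell.

These can diverge. In healthy donors' CD8+ cells expanded in IL-2, surface TIM-3 can decrease from day 4 to day 14 while total protein increases, with much of it held internally. Tumour-derived cells are untested, but if they behave similarly we would harvest too early.

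We need no living response, so we can open the barrier outright. At each pilot timepoint, surface-stain two aliquots, fix in 2% paraformaldehyde for 15 minutes, and permeabilise. Restain one for 30 minutes, giving the other buffer. Check background on unstimulated Jurkat cells, and plot surface and total signals separately. Book the harvest for the total's peak, once whole-cell immunoblots support it.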